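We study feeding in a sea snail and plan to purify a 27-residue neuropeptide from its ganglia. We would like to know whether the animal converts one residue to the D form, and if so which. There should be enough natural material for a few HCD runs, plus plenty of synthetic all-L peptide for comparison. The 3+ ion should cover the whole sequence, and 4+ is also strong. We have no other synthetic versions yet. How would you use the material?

A quick comparison at 3+ could show matching spectra and lead you to call the peptide all-L when it is not. In liraglutide, that charge gives every fragment needed for sequencing but does not reveal central D-residues, which 4+ exposes through stronger doubly charged y ions nearby. Even 4+ misses sites near the ends. Whether any of this extends to your neuropeptide is unknown.

Before spending natural material, have a central epimer made. Compare it with all-L at both charges, scanning the energy for each. Collect 20 spectra per sample, match b and y ions within 10 ppm with charges separate, express each as a fraction of all matched intensity, and t-test the differences. Look for a change near the D site that is absent between independent all-L runs.

Without that standard you could start at 4+, your highest strong charge, but it would be a guess. Synthetic epimers must confirm any candidate, and matching spectra cannot establish an all-L peptide. Save the extract until a setting detects your standard, and use another method if none does.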